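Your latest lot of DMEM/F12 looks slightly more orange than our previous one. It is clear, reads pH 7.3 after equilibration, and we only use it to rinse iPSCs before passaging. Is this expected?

Yes, a slight colour difference between lots is normal, and clear medium at pH 7.3 is fine for rinsing iPSCs. The colour comes from phenol red, which looks a little more orange with small differences in dissolved CO2. An older, frequently opened bottle also turns pinker as it loses CO2, which exaggerates the contrast.

Carry on using it as usual, and store it tightly capped at 2 to 8°C, away from light. You would only need to replace a bottle if it turned cloudy or distinctly yellow.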